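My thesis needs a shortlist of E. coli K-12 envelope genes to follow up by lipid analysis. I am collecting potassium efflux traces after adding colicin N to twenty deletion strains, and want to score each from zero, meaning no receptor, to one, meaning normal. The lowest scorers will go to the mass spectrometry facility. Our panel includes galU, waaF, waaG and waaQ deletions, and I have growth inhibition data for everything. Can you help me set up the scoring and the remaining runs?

Most people would anchor zero on a mutant assumed to lack the receptor sugar, such as ΔgalU, and calculate (mutant − anchor) ÷ (parent − anchor). Here that would wreck the scores. ΔgalU responds almost like the parent, so the denominator would be tiny, noise would balloon, and moderate responders would fall below zero.

1. Label each LPS gene as a backbone transferase, branch modifier or precursor supplier. GalU supplies UDP-glucose, and its loss appears leaky, whereas losing WaaG prevents attachment of the first glucose.
2. Take ΔwaaF, blocked before that glucose, as your main negative, with ΔwaaG for short runs. Do not sort strains by growth. It makes ΔgalU and ΔwaaG look alike, and makes ΔwaaQ look sensitive despite its intermediate efflux.
3. Pilot every strain at the final dose and duration. Moles required equal molecules per cell times cell number, divided by Avogadro's number. Five billion cells at 100 molecules each need 0.83 pmol.
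4. Place those cells, harvested in mid-log phase and washed, in 6 ml at 37°C. Avoid high salt, which hinders LPS binding. Allow about five minutes to reload potassium, add colicin one minute after the baseline steadies, and log every five seconds for seven minutes.
5. Zero each trace at addition and subtract that strain's untreated drift. Its score is the corrected initial slope divided by the parent's, from at least three independent runs. Confirm that your negatives match their untreated controls before ranking anything.
6. If a supposedly receptor-free strain responds, compare it with the matching transferase deletion and include its LPS in the analysis. A small remnant of a million LPS molecules could plausibly support this dose.

A high score therefore does not prove normal LPS, and zero does not guarantee normal growth. These expectations rest on one colicin at one low dose, so judge other supply mutants by their own traces.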